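A step chosen to do one thing to a molecule can quietly do a second.

Put copper and zinc back into the stripped enzyme SOD1, and its activity returns, but its free cysteines can also be oxidised. The protein may then fail to aggregate, possibly because of that damage, and you give the metals too much credit.

Or trim a phosphate-labelled lipid with bee venom phospholipase. Some product can lose its phosphate too, probably to a contaminating enzyme, so one clean radioactive spot overstates purity. In both cases, your check is blind to what you've made.

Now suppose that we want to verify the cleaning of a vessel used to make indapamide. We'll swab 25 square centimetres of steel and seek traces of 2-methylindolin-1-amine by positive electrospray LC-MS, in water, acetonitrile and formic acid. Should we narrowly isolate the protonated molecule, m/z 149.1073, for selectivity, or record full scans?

The first choice trusts a fragile molecule to survive its own measurement. Whatever gets converted drops out of view. Our version of the metal loading or the digest is electrospray, meant only to add a proton, and our narrow window is as blind as the radiolabel. We could pass a dirty vessel.

The analogies can't tell you where the signal goes. You have to know that this amine can appear mainly two hydrogens lighter, probably through oxidation in the source, though possibly in solution.

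So record full scans. Extract 147.0917 as your primary trace and 149.1073 as weak support, each within ±0.003 Da. The evidence is thin, so confirm that choice with a fresh standard. And require a retention time match, because the protonated degradant, 2-methylindol-1-amine, has exactly the lighter ion's formula.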